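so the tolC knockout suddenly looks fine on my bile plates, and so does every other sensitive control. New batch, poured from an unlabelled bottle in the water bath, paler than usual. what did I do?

You most likely poured plain agar medium with no bile in it. All the sensitive controls recovering together points to the plates, and the paler colour fits, since ox bile usually darkens the medium. That bottle was probably someone's LB agar, or your own base before the bile went in. Less likely, it had too little bile or a different preparation, such as purified bile salts in place of ox bile. The fix in each case is a fresh batch from your usual recipe.

To confirm, streak the tolC knockout and its parent on a suspect plate, an old or freshly made bile plate, and plain LB. If the knockout grows on the suspect plate and LB but fails on the proper bile plate, you have your answer by morning. If it also grows on freshly made plates, check the concentration calculation and which bile powder you used, then restreak the strains from the freezer.

Discard the rest of the batch and repeat anything you scored on it. Label the new bottle before autoclaving, and test one plate with the knockout and parent before relying on the others. It's also worth asking whether anyone is missing a bottle, because your bile agar may still be in the bath, or in their plates.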